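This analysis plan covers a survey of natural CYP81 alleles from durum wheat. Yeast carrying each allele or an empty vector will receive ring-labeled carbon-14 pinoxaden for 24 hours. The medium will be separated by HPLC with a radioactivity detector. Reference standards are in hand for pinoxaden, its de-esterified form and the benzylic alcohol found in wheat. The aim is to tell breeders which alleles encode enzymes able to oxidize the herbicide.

The primary endpoint will be P450-dependent formation of the carboxylic acid. Counting only radioactivity that coelutes with the alcohol could misclassify functional alleles. During prolonged culture, effectively irreversible oxidation to the acid can empty the alcohol pool even though yeast reduces aldehydes.

We will integrate the entire radiochromatogram, including minor peaks, and collect unassigned fractions. The acid will be identified with an additional standard or by fragmentation of [M+H]+ 347.160 in matching fractions from unlabeled cultures. Acid, alcohol and any aldehyde will each be reported as a percentage of recovered label. Any confirmed oxidation product above empty-vector background will count as turnover.

Because the expectation of acid rests on limited evidence, samples taken at 1, 3 and 6 hours will check for earlier alcohol.

Every negative allele will be tested with tralkoxydim to check enzyme function and, whatever that outcome, with pinoxaden in microsomes. Either format can overlook activity, so an inactive call will require both to be negative. Conflicts will prompt dose matching and uptake measurements. We will not infer that the acid predominates in wheat.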